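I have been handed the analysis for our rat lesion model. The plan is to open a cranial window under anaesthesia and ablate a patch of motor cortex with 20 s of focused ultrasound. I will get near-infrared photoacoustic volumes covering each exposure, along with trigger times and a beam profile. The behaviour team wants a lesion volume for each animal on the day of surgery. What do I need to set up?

I should look for where the heating curve gets interrupted, and validate that against histology before giving anyone a volume. In excised mouse brain at 780 nm, the centre brightens and then dims under continued sonication. Its surroundings tend to level out and can brighten more, so simply segmenting the strongest increase could lose the centre.

Living rats are beyond that evidence. Support in live animals is very slight and comes from sheep, other wavelengths are an open question, and labs disagree. I will ask for 780 nm and a few preliminary sites, with one warmed too little to injure it. I need central, peripheral and unsonicated traces beside the sections. The unsonicated ones should be flat, and only injured sites should dim before the trigger ends.

For the script, I need 10 s of baseline so that I can express each voxel as a change relative to its baseline median. Voxels that dim from the very start go out, and those that brighten first stay in. Next I will average over nested ellipsoidal shells shaped by the beam profile and fit an exponential heating curve to each. The fit must stop at switch-off, or ordinary cooling will look like an interruption.

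My first threshold will be R² < 0.95. A shell where nothing happens would fail that too, so each flagged shell must have risen above noise. If breathing disturbs the traces, I could try 250 µm shells and flag slopes below −5% per second during sonication, remembering how little backs that rule. Either threshold needs calibrating on our sections.

The outermost flagged shell gives two lateral radii, inner and outer. Each goes into V = (4/3)πhr³, where h is the axial-to-lateral ratio of focal widths. I will tell the team that this range is crude and often a shell too small, and that tissue can be damaged without visibly dimming.

If dimming and injury go together in our rats, they get same-day ranges. If not, they wait for histology.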